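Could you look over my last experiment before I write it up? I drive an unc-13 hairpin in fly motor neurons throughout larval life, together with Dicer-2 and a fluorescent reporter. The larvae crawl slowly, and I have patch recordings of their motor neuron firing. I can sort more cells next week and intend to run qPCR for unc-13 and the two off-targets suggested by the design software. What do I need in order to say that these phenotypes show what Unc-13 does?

The most valuable addition is a panel of functional partners. Prolonged unc-13 RNAi can also lower cac and Rim, either of which could affect crawling. In some active-zone knockdowns, a partner drops nearly as far as it would under its own hairpin. Software that searches for sequence matches will not warn you about this.

1. Put unc-13, cac, Rim and Rbp on the plate, plus stj if it fits. Effects can run one way, so Rbp may hold steady even though Rbp RNAi roughly halves unc-13 mRNA.

2. Since you study firing and behavior, add Shaker, Shab, Hk, qvr and SKIP, which may drop by one to two thirds. Include eag or para to reveal a general decline.

3. Assay both the reporter and Dicer-2. One can match across genotypes while the other differs.

4. Sort controls with the same driver, transgenes and insertion site, ideally expressing a non-targeting hairpin. Run the panel on a cac knockdown too, to benchmark cac loss and test reciprocity.

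5. Compute E^(control Ct − knockdown Ct) for each gene, with E as its per-cycle amplification factor. Divide by the geometric mean of the same values for stable references, such as αTub84B and EF1α. Use biological replicate variation to plan enough sorts to detect a 30–50% drop. Skip rigid knockdown cutoffs, because losing half a transcript can accompany losing most release.

6. Describe a partner as preserved only when its confidence interval rules out a meaningful loss. Stain for any that fall, summing intensity inside each Brp-marked active zone.

7. Write up any partner loss as a combined perturbation. A mutant or non-overlapping hairpin helps distinguish coupling from off-target silencing. Restoring the partner, or using a perturbation that spares it, tests its share of the phenotype.

The evidence for these patterns is narrow and lacks rescue, and background or RNAi itself may contribute. Let your own controls settle what happens in your line.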